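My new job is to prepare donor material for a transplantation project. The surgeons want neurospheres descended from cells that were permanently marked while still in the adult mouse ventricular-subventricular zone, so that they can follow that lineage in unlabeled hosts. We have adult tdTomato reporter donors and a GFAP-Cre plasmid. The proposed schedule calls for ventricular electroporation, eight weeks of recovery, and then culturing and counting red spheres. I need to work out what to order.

I need different donors, because this schedule would probably leave me nothing red to graft. Electroporating the adult ventricle mostly marks the ependymal layer and essentially bypasses sphere founders, despite the GFAP promoter and the long recovery. Those marked cells can make a few neurons in the brain, but in culture they give only short-lived clusters of five to ten cells. I will order GFAP-CreERT2 reporter mice and tamoxifen, accepting labeling of deeper astrocytes too. Before booking surgery, I will check in about three donors that full-sized red spheres form and survive passaging.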